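A measurement can miss something real by insisting that it arrive by one route. Suppose mice are given labelled nicotinic acid to trace the coenzyme NAD+. With the normal pathway blocked, NAD+ still rises, but unlabelled, probably because an enzyme exchanges the labelled ring. Counting label alone finds nothing, whereas measuring the total reveals it.

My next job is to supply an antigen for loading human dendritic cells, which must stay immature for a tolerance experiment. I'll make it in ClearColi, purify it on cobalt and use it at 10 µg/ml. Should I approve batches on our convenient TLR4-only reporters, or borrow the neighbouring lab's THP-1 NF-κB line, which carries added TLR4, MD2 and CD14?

I care about total stimulation, and the first option counts only one kind, so it can read zero with plenty present. TLR4 signalling is my isotope label. The unlabelled product is whatever else comes through from the bacteria, probably TLR2-stimulating lipoproteins. I could approve a batch that starts maturing my cells and spoils the experiment.

I'll borrow the THP-1 line. A version without the added genes won't do, because it can detect synthetic lipopeptide well and still respond weakly to these preparations, probably for want of enough CD14.

Unlike the hidden NAD+, my hidden material needs removing. Polymyxin B resin strongly reduces its activity even in TLR4-negative protein, so I'll pilot 200 µl per milligram for eight hours at room temperature. Then I'll remeasure the protein and titrate it against untreated antigen, looking for no signal above buffer at 10 µg/ml.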